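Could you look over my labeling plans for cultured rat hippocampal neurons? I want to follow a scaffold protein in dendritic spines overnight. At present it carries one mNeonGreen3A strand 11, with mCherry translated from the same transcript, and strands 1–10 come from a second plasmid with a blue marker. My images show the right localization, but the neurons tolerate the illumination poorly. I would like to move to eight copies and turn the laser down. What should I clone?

Start by removing the last three residues, one aspartate and two methionines, from each copy of the strand. Simply multiplying the full-length version buys very little light, most likely because its hydrophobic residues gather into a cluster that keeps the large fragment out.

Build your candidates from that thirteen-residue core, capped with a single or double aspartate, and try both with phenylalanine 12 changed to tyrosine. Join the copies with five-residue glycine-serine spacers.

Next, compare them as eight-copy H2B fusions, including an unedited eight-copy control. Behavior as a single tag is no guide here. Keep your red and blue reporters, transfect the 1–10 plasmid at fourfold excess, and match total DNA between dishes. In blue neurons, take the median green/mCherry ratio. Divide by the corresponding single-tag value for the gain, but also compare with intact protein so that a poor single tag doesn't flatter its array.

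Finally, move the best array onto your scaffold, confirm the spectrum, and search high expressers for aggregates that could resemble synaptic puncta. The clustering is only predicted, and the benefit in neurons needs confirming before you lower the laser.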